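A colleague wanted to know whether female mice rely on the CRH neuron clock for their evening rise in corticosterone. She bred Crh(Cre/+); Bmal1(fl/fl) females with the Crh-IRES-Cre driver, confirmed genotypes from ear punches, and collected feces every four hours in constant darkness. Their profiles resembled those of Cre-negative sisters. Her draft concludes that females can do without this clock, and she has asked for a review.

That conclusion could mistake a failed deletion for a dispensable clock. One copy of Crh-IRES-Cre leaves BMAL1 in paraventricular CRH neurons of floxed mice, presumably through incomplete recombination, and corticosterone stays rhythmic. Ear punches show only which alleles were inherited.

She should intercross Crh(Cre/+); Bmal1(fl/fl) mice and take the Crh(Cre/Cre) quarter as knockouts, genotyping both the wild-type and knock-in Crh alleles. Her present animals then serve as controls. Concern about two knock-in alleles is best met by adding Crh(Cre/Cre); Bmal1(+/+) females. If those are abnormal, she should abandon homozygosity.

The evidence is limited to males, and results vary between labs, so she must check deletion herself before breeding more. She should give intraventricular colchicine 24 hours before perfusion, then co-stain CRH and BMAL1 in females with one and two copies. True knockouts lack BMAL1 in CRH neurons but keep it in neighboring cells and the suprachiasmatic nucleus. Only then can repeating the collection answer her question, with peak times assessed mouse by mouse, since averaging makes scattered peaks look flat.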